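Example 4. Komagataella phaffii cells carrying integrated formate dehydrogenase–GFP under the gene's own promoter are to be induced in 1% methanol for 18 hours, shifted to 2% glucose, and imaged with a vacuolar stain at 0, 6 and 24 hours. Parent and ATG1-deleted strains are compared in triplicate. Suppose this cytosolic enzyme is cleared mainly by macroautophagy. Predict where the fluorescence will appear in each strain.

We are imaging folded GFP, so we need to follow the tag as well as the enzyme. Glucose represses the promoter, leaving an existing pool for autophagosomes to deliver to the vacuole. There the enzyme is digested, while the compact GFP barrel resists proteases and lingers.

Could acidity hide its arrival? Common GFP variants are half quenched near pH 6, and yeast vacuoles sit at roughly pH 5.5 to 6.2. We should lose brightness, but hiding delivery would take nearly complete quenching, and accumulated GFP is ordinarily visible in yeast vacuoles.

What would we see with no autophagy at all? Cells would still fade, because every division halves the pool, and five doublings would dilute it roughly thirtyfold. Dimming alone therefore tells us little, but dilution cannot move GFP inside the stained vacuole.

At 0 hours, we expect mainly diffuse cytosolic fluorescence in both strains. The parent should show GFP in the vacuolar lumen by about 6 hours, alongside remaining cytosolic signal, and its weaker fluorescence at 24 hours should be largely vacuolar. In the ATG1 deletion, fluorescence should stay cytosolic, fading with growth, while the vacuoles remain dark.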